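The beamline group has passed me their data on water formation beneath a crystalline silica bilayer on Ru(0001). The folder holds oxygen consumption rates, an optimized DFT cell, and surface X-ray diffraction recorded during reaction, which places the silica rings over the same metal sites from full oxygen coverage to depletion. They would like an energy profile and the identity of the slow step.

The usual approach is to calculate one pathway from one structure, and its weakness is that it silently assumes how the film lines up with the metal. When a weakly bound sheet's position is unknown, that assumption can move barriers by several tenths of an electronvolt. I would then carry both a fully relaxed series and a laterally pinned one through the kinetics.

Here, though, diffraction locates the film during the reaction and across the coverages I need. Its alignment is established, so a second series is unnecessary.

I'll build one set of states with the sheet at the measured lateral position, letting its height, the adsorbates and the upper ruthenium layers relax. Nudged elastic bands will cover hydrogen entry, the surface steps and water escape, with bare ruthenium as a reference. I'll convert free energy barriers to rate constants, solve a single kinetic model, and scale each forward and reverse pair to find the controlling step. Then I'll compare the prediction with their oxygen consumption rates.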